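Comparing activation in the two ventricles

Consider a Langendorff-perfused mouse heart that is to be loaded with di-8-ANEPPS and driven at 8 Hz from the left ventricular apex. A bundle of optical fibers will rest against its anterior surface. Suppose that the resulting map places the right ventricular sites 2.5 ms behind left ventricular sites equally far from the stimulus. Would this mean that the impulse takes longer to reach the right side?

Most investigators would read off the half-amplitude times and answer yes. Yet the timing rule alone can produce most of such a gap. Right ventricular upstrokes in this preparation often have a rapid rise followed by a slow climb. The climb adds height and postpones the halfway crossing, and these sites read about 2 ms later than electrodes on average.

Begin with the traces, acquired at around 10 kHz so that the phases stay distinct, and mark every two-phase upstroke. Next, compute a Savitzky–Golay first derivative at all sites and take its peak as the activation time. This selects the rapid phase and roughly halves the error, leaving about 1 ms.

Now compare the maps. If half-amplitude times lag derivative times only at the marked sites, that share of the gap belongs to the timing rule. Do not simply subtract 2 ms, which is only a guide to scale.

Report both timings, and call the remaining delay conduction only if unipolar electrograms from the same sites, timed at their steepest downstroke, confirm it.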